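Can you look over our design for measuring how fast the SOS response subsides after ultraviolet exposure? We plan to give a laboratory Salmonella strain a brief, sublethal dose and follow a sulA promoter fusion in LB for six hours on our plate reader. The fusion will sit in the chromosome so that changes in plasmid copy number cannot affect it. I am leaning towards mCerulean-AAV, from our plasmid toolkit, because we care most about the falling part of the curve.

Keep the chromosomal design, but make mNeonGreen-ASV your first candidate. AAV's usefulness on a plasmid is no assurance here. In one Salmonella strain, and perhaps others, AAV or LVA makes a single-copy reporter undetectable by plate reader, and a strong promoter doesn't rescue it. This includes mCerulean. You could induce a full SOS response and record only background.

The protein matters as well as the tag. ASV removes only about a third to a half or so of mCerulean in three hours. On mNeonGreen, it halves the signal within around an hour of translation stopping, at a cost of about 40% in brightness.

Different labs have had different outcomes, so establish how your own fusion behaves.

1. Build untagged, ASV and AAV versions of mNeonGreen behind the sulA promoter, all at the final insertion site.
2. Grow three independent cultures of each, plus nonfluorescent cells, and give them all your planned ultraviolet dose.
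3. Confirm that the untagged strain rises clearly above the nonfluorescent cells. If it doesn't, fix the induction or detection before judging any tag.
4. Near peak fluorescence, add chloramphenicol to 10 µg/ml and spectinomycin to 50 µg/ml. Read fluorescence and OD600 every 10 minutes for the next three hours.
5. Subtract background, divide by OD600, and express each tagged signal relative to the untagged one. This corrects for protein that goes on brightening. The time for that ratio to halve tells you how quickly the reporter can register a shutdown.

Compare that time with the recovery you hope to resolve, because a much quicker shutdown will mostly show you the reporter's own decay. If AAV turns out to be clearly visible, use whichever tag fits. If AAV is dark and ASV is both visible and quick enough, run the irradiation series with ASV. If you need more signal or speed than that, put mNeonGreen-AAV on a plasmid and include a copy-number control.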